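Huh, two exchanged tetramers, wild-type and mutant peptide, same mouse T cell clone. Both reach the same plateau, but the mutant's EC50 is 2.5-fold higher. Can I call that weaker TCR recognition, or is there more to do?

Not yet. Poorer loading or faster loss of the mutant peptide could give the same shift, because fewer working tetramers can still reach the same plateau.

Remake both in parallel, exchanging overnight at 4°C with a tenfold peptide excess. If you used TAPBPR, confirm by SDS-PAGE that it's gone from both, especially with H-2Dd, which loads slowly even with strong binders and keeps bound chaperone through washing. Compare melting temperatures of the peptide-loaded monomers, then titrate three independent preps at matched fluorophore concentrations, comparing log EC50s. If loading and stability match and the shift holds, you can report lower tetramer avidity. If they differ, use refolded, purified monomers and keep excess peptide present.

To claim weaker TCR binding itself, measure affinity by SPR with soluble TCR. A tetramer dissociation assay, with an anti-MHC antibody to block rebinding, is easier supporting evidence, especially if the mutated residue faces the TCR.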